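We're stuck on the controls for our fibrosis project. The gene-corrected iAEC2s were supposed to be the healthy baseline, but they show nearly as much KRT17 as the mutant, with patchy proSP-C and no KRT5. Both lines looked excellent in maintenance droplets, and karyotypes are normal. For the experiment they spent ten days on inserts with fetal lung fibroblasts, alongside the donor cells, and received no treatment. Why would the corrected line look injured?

Most likely the co-culture itself is responsible. Lung fibroblasts can push even healthy iAEC2s out of the AT2 program and into a KRT17-positive, KRT5-negative transitional state, probably in part through TGF-beta. Your untreated wells therefore already had a stimulus strong enough to mask a genotype difference. Primary cells can respond differently to the same feeders, so healthy donor cultures wouldn't rule this out.

The next suspect is the medium. If you switched to the donor recipe, less CHIR or loss of dexamethasone, cAMP and IBMX could erode AT2 identity, and serum would add to it. Restoring complete CK+DCI addresses that. Third is the format: cells spreading on a stiff membrane tend toward transitional and AT1-like states, so keep them embedded in Matrigel. A faulty corrected clone is unlikely given how well it grows in maintenance.

To separate these, split one batch of each line into four conditions: maintenance droplets, inserts with CK+DCI, inserts with the experimental medium, and the full co-culture. Use triplicate wells at matched density, and add a co-culture arm with 10 µM SB431542 or 1 µM A83-01. At days 0, 5 and 10, measure SFTPC, NAPSA, KRT17 and CLDN4, sorting EPCAM-positive cells for qPCR so fibroblast RNA doesn't distort the result, and co-stain for proSP-C, KRT17 and NKX2-1. The first condition in which KRT17 rises identifies the trigger, and inhibitor rescue implicates TGF-beta. You can start today by staining maintenance spheres to confirm that KRT17 starts low.

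For the main experiment, I'd use feeder-free corrected cells in CK+DCI as the healthy baseline and treat fibroblasts as a challenge applied to both genotypes. If you need them throughout, try fewer fibroblasts, three to five days of exposure, or placing them in the lower chamber. Keep the inhibitor out of that experiment, since it could suppress the fibrosis phenotype. If every co-culture still triggers KRT17, grow the epithelium alone and test its conditioned medium on fibroblasts.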